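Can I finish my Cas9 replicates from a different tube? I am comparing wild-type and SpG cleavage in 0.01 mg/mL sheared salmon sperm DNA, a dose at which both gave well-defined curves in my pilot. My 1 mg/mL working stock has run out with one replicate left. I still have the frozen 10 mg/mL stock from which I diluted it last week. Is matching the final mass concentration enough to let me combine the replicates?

Yes, match the concentration and carry on.

Matching by mass becomes unreliable when the kind of competitor changes. Sheared genomic DNA can suppress cleavage much more than plasmid does, so exchanging one for the other calls for a fresh titration. Your empty tube was a dilution of the very stock you are about to use. The sequences, fragment lengths and ends are the same, and your pilot still applies.

1. Thaw the concentrated stock completely and mix it well. Pipette slowly if it is viscous.
2. Add 10 µL to 90 µL of the diluent you used last week. This restores your 1 mg/mL working stock and keeps the buffer contribution unchanged.
3. Use 1 µL per 100 µL of final reaction to reach 0.01 mg/mL. Combine it with the target in one master mix and divide that between the enzymes.
4. Assemble the ribonucleoproteins as before, at the same active concentrations, and add them last. Keep temperature and magnesium unchanged, and include your normal competitor-free controls.
5. Quench at the times used for the earlier replicates, including the earliest points, and calculate product as a fraction of total target in each lane.
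6. Fit with your existing model. For a single phase, that is Y = A(1 − exp(−kt)), with both A and k free. Keep a second exponential if your curves clearly support one.
7. Fit each replicate individually, then report the mean and spread of the rates and amplitudes for each enzyme. To express the slowdown, divide the competitor-free rate by the rate with salmon DNA.

Apply your ordinary acceptance criteria to the last replicate and combine it with the others. Note the new dilution in your records. Remaking a working stock gives you no reason to repeat the dose series.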